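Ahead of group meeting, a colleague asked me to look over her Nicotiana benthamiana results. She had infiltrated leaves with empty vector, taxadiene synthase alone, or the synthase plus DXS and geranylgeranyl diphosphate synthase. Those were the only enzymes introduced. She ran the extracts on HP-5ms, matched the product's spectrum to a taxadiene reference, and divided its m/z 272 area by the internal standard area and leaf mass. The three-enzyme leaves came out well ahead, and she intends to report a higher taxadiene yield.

An ion's peak area arises from everything that yields that ion at that retention time. In this plant, that becomes a problem when HMG-CoA reductase (HMGR), particularly its truncated form, is overexpressed. It raises a native compound that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107, creating a false gain. She introduced no HMGR, however. Her two added enzymes supply the plastid route on which the synthase draws, and her spectrum matches the reference. Her usual integration is appropriate, and she can report the increase.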